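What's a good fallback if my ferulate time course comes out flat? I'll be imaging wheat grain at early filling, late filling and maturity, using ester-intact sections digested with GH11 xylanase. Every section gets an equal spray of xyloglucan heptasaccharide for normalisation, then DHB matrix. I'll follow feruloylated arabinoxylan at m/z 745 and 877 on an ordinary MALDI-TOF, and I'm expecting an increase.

Most people would blame differences in ion yield between tissues, but your internal standard already allows for those. It can't help with recognising a compound solely by its size, which lets anything equally large be counted in. Antibody makers meet this when two heavy chains pair up, match the proper Fab fragment on a gel, and inflate the apparent yield.

Your equivalents are acetylated oligomers, abundant in young wheat. Those at 743 and 875 have M+2 isotopes that cover the faint feruloylated peaks. Your earliest point would read too high, so a real increase could look like no change.

Run all three stages with acetylxylan esterase mixed into the xylanase, to remove the acetyls and expose the ferulate signal. Try a CE6 enzyme, confirm on a standard that ferulate survives it, and digest for three hours at 40 °C in saturated humidity. Replot as feruloylated-to-nonferuloylated ratios when the youngest sections have lost 743 and 875 but retain 745 and 877.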